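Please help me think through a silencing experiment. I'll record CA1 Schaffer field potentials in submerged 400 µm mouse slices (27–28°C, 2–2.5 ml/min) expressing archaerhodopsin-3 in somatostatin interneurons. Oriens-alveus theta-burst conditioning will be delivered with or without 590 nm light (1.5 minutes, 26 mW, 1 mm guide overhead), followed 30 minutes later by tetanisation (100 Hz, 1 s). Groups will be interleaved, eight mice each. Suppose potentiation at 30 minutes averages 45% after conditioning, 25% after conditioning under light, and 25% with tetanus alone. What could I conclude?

The way these numbers could mislead you is if illumination lowered subsequent LTP by about 20 percentage points on its own, leaving the conditioning effect intact. None of your three groups would reveal that, so it is worth asking whether the light could do it.

Heating is the first candidate, since 26 mW from a 1 mm guide is about 33 mW/mm² at the tip. But a nearly bloodless slice absorbs little at 590 nm, and yours is submerged in flowing solution. Even complete absorption would warm that flow by only about 0.2°C. Local warming could be somewhat greater, though my rough estimate is still under a degree. Ninety seconds of that, starting from 27–28°C, is very unlikely to nearly halve LTP induced half an hour later.

Archaerhodopsin itself is the other candidate. Sustained proton pumping can shift pH and alter spontaneous release, and cells may fire on rebound when the light goes off. These effects generally subside within seconds to minutes, well before your tetanus. To explain the result, they would have to leave a lasting suppression that also happened to match the conditioning increment. A return to the tetanus-alone level is more simply explained by conditioning having been blocked. A group given light and tetanus without conditioning would test this directly, and I would expect about 25%.

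Provided the differences hold across animals and the pre-tetanus responses are stable, you could conclude that conditioning enhances later Schaffer LTP by about 20 percentage points, and that this enhancement requires somatostatin interneuron activity during conditioning. Silencing removes essentially all of it, within the precision of your estimates. The experiment would not establish that activating those cells is sufficient, or identify which synapses store the change.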